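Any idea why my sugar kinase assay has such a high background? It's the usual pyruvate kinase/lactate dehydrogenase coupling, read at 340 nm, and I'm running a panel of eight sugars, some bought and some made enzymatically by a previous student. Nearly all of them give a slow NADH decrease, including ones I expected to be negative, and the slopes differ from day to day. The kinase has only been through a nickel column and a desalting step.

My best bet is ATPase or phosphatase contamination in the kinase, which is common after a single nickel column and would give a slope whatever the sugar. Run the complete assay without sugar, then use omissions to locate the source.

- If the slope needs kinase and ATP but no sugar, it is ATP hydrolysis. Add ion exchange or gel filtration, and try washing the nickel column with 5 mM MgATP to release chaperones. Some may be intrinsic to the kinase.
- If it needs kinase but persists without ATP, suspect NADH oxidase or a phosphatase releasing pyruvate from PEP. The same purification should help.
- If it appears with homemade sugars without kinase, they may carry enzymes from their synthesis. Heat them briefly if stable, then pass them through a 10 kDa filter. Leftover ADP or pyruvate gives an initial drop instead.
- If it needs both kinase and sugar, it may be real weak activity or a contaminating good substrate. A contaminant gives a small plateau proportional to the sugar added.

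Use fresh NADH and PEP, single-use kinase aliquots and a fixed temperature to reduce daily variation. Record a baseline for five minutes, start with sugar and subtract that baseline. Confirm weak positives by detecting the sugar phosphate by LC-MS or TLC.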